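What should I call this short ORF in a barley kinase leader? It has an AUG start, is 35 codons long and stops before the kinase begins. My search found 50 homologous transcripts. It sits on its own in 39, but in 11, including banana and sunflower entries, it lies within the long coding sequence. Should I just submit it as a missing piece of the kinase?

Even proven regulatory upstream ORFs can appear fused in about a quarter of homologs, across distant plants, because splicing can join the two frames. Banana and sunflower therefore don't establish misannotation. Divide fused transcripts by the total: 11/50 is 0.22, below the empirical plant exclusion cutoff of 0.3. Evidence near that line is thin, so run known regulators through your search and check that they pass. Protein fragments can score like yours too. Call it unresolved, and compare native and frameshifted leaders in a reporter before reannotating.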